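Staining for F4/80 is meant to pick out macrophages so that their division can be measured. In the brown fat of cold-exposed mice, however, it also picks out dendritic cells, another immune population. These probably supply most of the dividing cells, making macrophages seem more proliferative than they are.

Bacterial sequence typing has a similar job: recognising a strain given to mice. It reads only seven conserved genes, so bacteria that the animals already carried can match, and failed colonisation can pass for success. In each case, the identifying feature has more than one owner.

**Exercise**

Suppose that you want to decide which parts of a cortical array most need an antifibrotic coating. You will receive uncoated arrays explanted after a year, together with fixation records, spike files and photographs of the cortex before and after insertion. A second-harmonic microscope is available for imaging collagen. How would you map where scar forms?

**Solution**

The map would depend on a single identifier, and anything else bearing it will swell the count. Collagen corresponds to F4/80 or the sequence type. Normal pia, the brain's surface membrane, resembles the resident bacteria in being there beforehand. Unlike them, it can also mislead about location, since removal can carry it onto tips that lay in cortex. You might coat the tips against scar that never surrounded them.

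Identify original pia by its vessels. Image each whole array before cleaning, trace the vessels as seen facing the tips, and mirror the traces onto the pre-insertion photograph, with the electrode grid in position. Matching paths indicate pia. Next, open the spike files for those electrodes. Large spikes continuing into late sessions support displacement at removal, whereas poor recordings cannot exclude failed penetration. Leave pial tissue off the scar map, noting that scar could coexist with it, and compare maps drawn with and without unresolved electrodes.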